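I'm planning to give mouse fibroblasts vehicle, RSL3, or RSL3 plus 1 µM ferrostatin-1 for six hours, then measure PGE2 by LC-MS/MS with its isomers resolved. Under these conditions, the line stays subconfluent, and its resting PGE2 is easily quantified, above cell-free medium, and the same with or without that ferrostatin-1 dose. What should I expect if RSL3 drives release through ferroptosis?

Confusing PGE2 with PGD2 is the common concern, but your chromatography separates them. Your design does read a pathway's contribution from one blocker, which misleads if the blocker also moves another contributor. In mouse heart cells, ranolazine lengthens an electrical impulse it ought to shorten, probably because it affects additional currents.

The corresponding trouble would be ferrostatin-1 lowering healthy cells' prostaglandin release, so that general suppression passed for rescue. That requires a drop in resting output, and your line has none at this dose and duration.

Go ahead with your three groups. Expect PGE2 to rise with RSL3 and stay near vehicle with co-treatment. Since vehicle already exceeds cell-free medium, the higher value represents net release, and cannot just be the medium's own PGE2 left unconsumed. With basal suppression negligible, you can read the return to vehicle as rescue in the ordinary way.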